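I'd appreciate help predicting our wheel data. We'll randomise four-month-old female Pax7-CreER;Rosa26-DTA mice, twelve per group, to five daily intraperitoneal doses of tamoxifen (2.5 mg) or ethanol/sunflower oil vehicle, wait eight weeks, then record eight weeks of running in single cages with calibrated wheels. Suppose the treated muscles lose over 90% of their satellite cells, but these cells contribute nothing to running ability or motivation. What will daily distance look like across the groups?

Your groups differ in tamoxifen exposure as well as satellite cells, and running in females is sensitive to oestrogen signalling. Tamoxifen could depress activity around dosing, but eight weeks allows the drug and its metabolites to clear. A deficit would require lasting endocrine damage, which is possible but unlikely to be large after a short adult course. Cre toxicity adds little, since it is confined to cells already targeted for killing. Both groups receive the oil, ethanol and injections, and any irritation should have settled.

The less certain issue is that some brain and pituitary cells express Pax7 and could also be ablated. To change your prediction, that loss would have to impair movement or motivation noticeably against the wide normal variation in running. I wouldn't assume that it will, though I would check there first if a gap appeared.

I expect largely overlapping curves, with distance rising over the first two or three weeks, reaching roughly 5 to 10 km a day depending on strain and wheel, and then levelling off or drifting down in both groups. Tamoxifen-treated and vehicle-treated Cre-negative littermates would help you interpret any unexpected difference.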